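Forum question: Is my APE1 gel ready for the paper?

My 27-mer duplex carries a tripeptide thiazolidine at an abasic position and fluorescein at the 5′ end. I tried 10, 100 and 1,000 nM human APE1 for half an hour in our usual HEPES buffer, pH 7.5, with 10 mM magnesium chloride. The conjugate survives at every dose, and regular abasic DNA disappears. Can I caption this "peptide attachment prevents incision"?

Best answer: Not yet, because all three doses share a buffer that suppresses this reaction. Drop MgCl2 to 0.1 mM, which is the crucial change, and set the pH to 6.8. There, roughly 20 nM APE1 is enough for the maximum rate, but cutting takes tens of minutes. Run a time course with a no-enzyme lane, and extend it if little happens. If the conjugate disappears, move the fluorescein to the 3′ end: direct incision gives a fragment that keeps the peptide and runs behind the ordinary abasic product. Name the buffer in your caption.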